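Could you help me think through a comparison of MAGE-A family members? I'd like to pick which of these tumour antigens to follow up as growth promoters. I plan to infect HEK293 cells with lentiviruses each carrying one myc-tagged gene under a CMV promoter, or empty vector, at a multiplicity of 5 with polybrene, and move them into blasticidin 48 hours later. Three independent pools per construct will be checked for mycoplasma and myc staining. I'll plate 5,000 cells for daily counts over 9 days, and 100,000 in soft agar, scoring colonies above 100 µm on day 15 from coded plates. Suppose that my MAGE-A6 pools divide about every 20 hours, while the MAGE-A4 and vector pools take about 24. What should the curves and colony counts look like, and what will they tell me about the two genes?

I'll start with the arithmetic. Nine days is 216 hours, giving 10.8 doublings at 20 hours and 9 at 24. Ignoring lag, 5,000 cells become roughly 9 million for MAGE-A6 and 2.6 million for MAGE-A4 or vector. That could fill a small well and close the gap late on, so I'd use a roomy dish and fit only the exponential stretch.

Could CMV-driven expression be so high that the advantage is an artefact? It may exceed tumour levels, but MAGE-A proteins can be abundant in cancers, and the nonspecific burden of excess protein usually slows growth. MAGE-A4, delivered the same way, also matches vector. Provided its myc signal is comparable, a general overexpression effect is a poor explanation. Dose could alter the size of the advantage, but is unlikely to reverse the shortlist.

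I also wonder how much the agar adds. HEK293 cells are already transformed, so I expect colonies from vector pools too. A 100 µm colony needs roughly a few hundred cells, or about eight doublings, and growth in agar is usually slower and more uneven than on plastic. A faster pool can therefore push more colonies past the cutoff without more cells having acquired anchorage independence. That limits the mechanistic claim, but still serves a screen for growth promoters.

I'd expect a steeper MAGE-A6 curve, about 1.5-fold ahead on day 3, 2.3-fold on day 6 and up to 3.5-fold on day 9, with MAGE-A4 and vector overlapping. MAGE-A6 will most likely also give larger colonies and more above 100 µm, while MAGE-A4 stays near the vector background, although doubling times alone can't fix the counts. I'd follow up MAGE-A6 as a growth promoter. MAGE-A4 shows no such effect in HEK293 under these conditions, which leaves its role in other cells open.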